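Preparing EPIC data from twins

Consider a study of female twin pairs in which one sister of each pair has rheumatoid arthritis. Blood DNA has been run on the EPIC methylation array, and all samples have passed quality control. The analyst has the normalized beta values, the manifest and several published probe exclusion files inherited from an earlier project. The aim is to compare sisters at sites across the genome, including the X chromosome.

Match each polymorphic-probe list to the EPIC manifest and count its unique probes by chromosome before using it. These lists cover the sex chromosomes unevenly, so a large overall exclusion rate can conceal an untouched X. Read zero X entries as missing coverage, even if the same publication's cross-reactive list includes X. Choose a recent annotation that demonstrably covers X, and report the actual removals. On the older 450K, a minor allele frequency cutoff of 1% should remove roughly 150–180 X probes. EPIC's numbers differ and need their own count.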